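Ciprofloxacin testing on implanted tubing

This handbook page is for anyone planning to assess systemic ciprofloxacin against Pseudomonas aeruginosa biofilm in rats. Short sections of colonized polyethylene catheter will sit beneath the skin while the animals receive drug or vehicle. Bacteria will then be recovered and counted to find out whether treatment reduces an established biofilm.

1. Split half the sections lengthwise before inoculation, because intact tubes may mask activity. Vancomycin can reduce Staphylococcus aureus on split pieces in mice yet fail on intact ones, though the cause is unconfirmed.
2. Implant both forms separately in each rat so they share drug exposure. Lay split sections lumen down to face the tissue.
3. Calculate each form's log10 CFU reduction from vehicle, and repeat, since runs vary.
4. If neither responds, review dose, susceptibility and biofilm tolerance. Keep intact sections for similar responses, and choose split sections if they respond clearly better.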